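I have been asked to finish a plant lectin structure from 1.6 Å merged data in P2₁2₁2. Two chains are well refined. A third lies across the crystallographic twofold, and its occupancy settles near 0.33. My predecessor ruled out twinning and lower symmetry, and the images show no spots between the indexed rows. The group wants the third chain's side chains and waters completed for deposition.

That chain's weak density is superimposed on its mate's, so lowering the contour would only tempt me to misassign things. I need a temporary ordered supercell.

If packing allows, I will triple a, so that successive sites hold one orientation, the other and a vacancy, checking that the space group still generates this lattice. Each ordered chain gets copies one and two old a translations away. The third goes in once, clear of its mates, with everything at full occupancy.

I will run REINDEX with (3h, k, l), then extend the free-R flags to every reflection, measured or not, preserving existing assignments. That extension is essential, because REFMAC5 then fills the missing map terms with calculated values, which separates the molecules.

Each Coot round ends with regenerating the translated copies, refining with NCS restraints and validating rotamers and geometry, since a map with two-thirds calculated terms will flatter me.

Finally, I will collapse to the true cell, delete duplicates, set the third chain and its waters to 0.33, and refine once against the original data, checking R-free and difference density before depositing.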